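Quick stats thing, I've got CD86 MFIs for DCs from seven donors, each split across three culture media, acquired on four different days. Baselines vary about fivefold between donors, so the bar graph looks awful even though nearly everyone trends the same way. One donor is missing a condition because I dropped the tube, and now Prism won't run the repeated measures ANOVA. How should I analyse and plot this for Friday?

Log-transform the MFIs and fit a mixed-effects model, which keeps the donor with the missing value. Logs suit your data because they compare fold changes despite different baselines.

- In Prism 8 or later, enter the logged values in a Column table, with one row per donor and one column per medium. Leave the dropped tube blank.
- Choose one-way ANOVA (or mixed model), specify that each row is matched, and use the mixed-effects option with the Geisser-Greenhouse correction.
- Use Tukey's test for all three comparisons, or Dunnett's if you planned to compare against one standard medium. Back-transform the differences to report fold changes with 95% confidence intervals.

Plot each donor as points joined by a line on a log axis, so the shared trend is visible. A second panel showing fold change over your reference medium helps, but keep the statistics on the logged MFIs.

Provided each donor's conditions were acquired together, the matching absorbs day effects too, although you can't call the baseline spread purely biological. If any were split across days, flag those donors and check that the result holds without them.

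With an older Prism, paired t tests on the logs with Holm correction will do fine for Friday.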